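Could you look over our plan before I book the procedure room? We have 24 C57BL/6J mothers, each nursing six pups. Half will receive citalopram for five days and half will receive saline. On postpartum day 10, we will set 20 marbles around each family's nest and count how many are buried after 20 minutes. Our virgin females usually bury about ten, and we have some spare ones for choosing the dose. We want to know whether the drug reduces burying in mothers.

You could wrongly conclude that citalopram does nothing. Dams with pups bury only about one marble in 20, in home or new cages, leaving almost nothing to reduce.

Test each mother alone after 30 minutes of acclimation, keeping her litter warm in another room. Confirm that saline dams bury well above the pups-present level.

Choose the dose in separated dams too. Repeated low-dose citalopram can nearly abolish their burying while leaving virgins unaffected, so your spare females could mislead you. The evidence is limited, so first pilot untreated mothers with and without pups.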